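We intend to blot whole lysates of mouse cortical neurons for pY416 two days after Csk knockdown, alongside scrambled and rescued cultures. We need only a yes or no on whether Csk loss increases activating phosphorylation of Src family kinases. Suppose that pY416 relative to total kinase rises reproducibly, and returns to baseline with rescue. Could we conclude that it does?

You are reading several pools as one, and any that fail to respond will shrink the apparent effect. In the same way, pooling DNA regions from a mixed tissue can bury evidence for a transcription factor that works in only one cell type. After Csk knockdown, unaffected internal kinase probably dilutes activation near the plasma membrane. A flat result would therefore need a surface-biotin pull-down, prepared without SDS and compared with its input.

But you are supposing a rise, and asking only whether an effect exists. An unchanged pool can hide an increase, but cannot create one. So yes, your conclusion would hold, with the rescue tying it to Csk. Run the lysates as planned, and report such a result as increased Src family activating phosphorylation in whole-cell extracts.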